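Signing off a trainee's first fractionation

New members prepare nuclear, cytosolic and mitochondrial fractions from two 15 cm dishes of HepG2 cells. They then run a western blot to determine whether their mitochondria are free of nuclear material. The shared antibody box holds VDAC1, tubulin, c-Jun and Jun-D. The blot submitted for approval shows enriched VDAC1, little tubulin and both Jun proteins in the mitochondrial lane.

1. Do not fail the preparation on the Jun bands. Both proteins naturally inhabit HepG2 mitochondria, so even together they cannot demonstrate contamination.
2. Borrow or buy an antibody to histone H3, which follows nuclear chromatin.
3. Rerun all three fractions at 15 µg each. Look for a heavy nuclear H3 band to prove that detection worked.
4. Sign off if prolonged exposure reveals virtually no mitochondrial H3, since further spins would waste material. Otherwise, have the trainee repeat the 7-minute spin at 720 × g to remove remaining nuclei.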